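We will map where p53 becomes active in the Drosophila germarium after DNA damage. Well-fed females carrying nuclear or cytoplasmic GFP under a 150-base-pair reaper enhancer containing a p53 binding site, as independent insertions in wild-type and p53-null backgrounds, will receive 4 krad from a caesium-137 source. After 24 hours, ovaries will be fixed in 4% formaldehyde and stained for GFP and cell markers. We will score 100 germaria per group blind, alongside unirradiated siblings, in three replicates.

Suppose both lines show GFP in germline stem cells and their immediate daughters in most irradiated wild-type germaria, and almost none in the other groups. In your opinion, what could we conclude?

The stain detects GFP protein that has accumulated and survived to 24 hours, so I am looking at a record of enhancer activity. Could anything besides p53 produce it? Radiation might activate another factor, a neighbouring enhancer might drive the insertion, or damaged cells might autofluoresce. But if p53 were uninvolved, irradiated nulls should light up too, and an insertion effect should not repeat in an independent line. Matching nuclear and cytoplasmic patterns also argue against background. The nulls would only mislead if they had lost their stem cells, which the markers will show.

Next I wonder whether the daughters activate p53 themselves. GFP is stable, and these stem cells normally divide roughly once a day, so a daughter could inherit its signal. Damage-induced arrest should reduce that contribution, but a single division would suffice. This limits what I can say about the daughters without changing the finding in stem cells.

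Could a response elsewhere be hidden? At 40 Gy the whole germarium is damaged, so uneven exposure is no explanation. Some cysts might respond and die before fixation, but death would have to remove nearly every responder to create this pattern. If marker-positive cysts and somatic cells remain and are dark, that is unlikely, and GFP stability makes a strong earlier pulse hard to miss. Those cells could still use p53 at targets this short enhancer does not represent.

I would conclude that irradiation induces p53-dependent reporter activity selectively in germline stem cells and their immediate daughters, as seen at 24 hours. That is good evidence that this transcriptional response depends on cell type within the germarium. It does not show that the labelled cells will die, despite the enhancer coming from reaper, and an earlier time point would help establish whether the daughters respond independently.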